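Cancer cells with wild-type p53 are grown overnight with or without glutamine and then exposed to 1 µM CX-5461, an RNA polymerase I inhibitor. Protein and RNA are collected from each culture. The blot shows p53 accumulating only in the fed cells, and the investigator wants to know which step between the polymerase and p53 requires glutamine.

Most people would first look for a shortage of ribosomal proteins or a change in MDM2. Following the signal from its source shows why that is premature.

The drug reduces pre-rRNA synthesis. With less rRNA to join, uL5 and uL18 remain unassembled and inhibit MDM2, so p53 accumulates. Flat p53 therefore implicates a later step only if the first step happened. Without glutamine, 1 µM CX-5461 can fail even to lower pre-rRNA, although uL5 and uL18 are still made. The cause is unresolved, but about 10 µM can restore both responses. It follows that you must establish the effective dose in the deprived medium itself.

1. Precondition for about 16 hours with or without 4 mM glutamine.
2. Treat both sets for 8 hours with vehicle, 1 µM or 10 µM, adding intermediate doses if possible. Do not refeed before harvest.
3. Measure p53, and quantify pre-rRNA by RT-qPCR against the 5′ external transcribed spacer. Divide by each medium's own vehicle, since deprivation can move the baseline.
4. Choose the lowest dose that changes both. If neither moves, suspect the dose. If only pre-rRNA falls, look downstream, using an MDM2 inhibitor to confirm that p53 can rise.
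5. Confirm inhibition by nascent RNA labelling, because abundance equals synthesis rate multiplied by lifetime. To measure decay, add 20 µM actinomycin D, sample over an hour and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.
6. Establish why p53 rose, since CX-5461 also targets topoisomerase II. Measure γH2AX, test whether uL5/uL18 knockdown removes the response, and compare separately titrated BMH-21.

The rescue rests on narrow evidence from cultured colorectal cancer cells. Treat tenfold as a starting point for your own titration, and do not assume it carries over to animals.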